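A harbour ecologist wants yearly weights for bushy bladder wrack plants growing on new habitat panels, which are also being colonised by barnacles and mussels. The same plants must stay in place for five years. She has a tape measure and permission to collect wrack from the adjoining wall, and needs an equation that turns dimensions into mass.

A bundle approximates a cylinder, so mass scales with length times maximum circumference squared. Mussels adding a fraction f to that circumference multiply the estimate by (1 + f)², turning 10% into 21%. Because f varies yearly, it does not cancel, and separating byssus-bound fronds breaks them.

She should therefore measure circumference c below the tangle, 2–3 cm above the holdfast, and fit ln(mass) = a + b ln(length × c) using collected, cleaned plants. This trades fit for repeatability. The approach comes from Ascophyllum, so she should check that it beats length alone here.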